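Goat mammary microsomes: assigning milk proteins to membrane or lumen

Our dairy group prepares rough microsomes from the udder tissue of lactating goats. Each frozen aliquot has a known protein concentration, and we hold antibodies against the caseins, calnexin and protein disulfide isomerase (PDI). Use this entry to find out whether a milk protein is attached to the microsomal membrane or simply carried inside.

1. Incubate microsomes for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. This opens vesicles and dissociates casein micelles. Carbonate, even with saponin, DTT and KCl, can leave luminal protein that floats with membranes.
2. Pellet (110,000 g, one hour), wash, and float through 60/40/10% sucrose (35,000 g, 15 hours) to recover membranes.
3. Confirm that calnexin floats and essentially all PDI is released, because the supporting evidence is qualitative and from rats.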